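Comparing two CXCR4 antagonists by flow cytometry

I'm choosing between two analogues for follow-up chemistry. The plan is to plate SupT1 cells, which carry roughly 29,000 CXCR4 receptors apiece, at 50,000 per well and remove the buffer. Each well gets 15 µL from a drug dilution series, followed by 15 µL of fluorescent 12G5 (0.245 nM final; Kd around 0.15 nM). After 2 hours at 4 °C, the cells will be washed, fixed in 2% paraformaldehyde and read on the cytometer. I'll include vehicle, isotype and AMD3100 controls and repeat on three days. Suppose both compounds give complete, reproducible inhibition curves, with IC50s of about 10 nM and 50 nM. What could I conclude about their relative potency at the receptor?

With only 30 µL per well, it is worth checking whether the cells bind enough antibody or drug to distort the curves. Your 50,000 cells carry about 1.5 billion receptors, or 2.4 fmol, which is roughly 0.08 nM. That would need to approach the drug concentrations to compress the difference between compounds, yet even full occupancy removes under 1% of a 10 nM dose. Antibody depletion is larger, roughly 20% without competitor, but it moves the IC50s only slightly and by the same factor for both analogues.

The antibody may also fall short of equilibrium after two hours in the cold. That affects the conversion to Ki, because the Cheng-Prusoff factor of about 2.6 assumes equilibrium. To distort the ratio, however, the analogues would need markedly different binding kinetics, with at least one equilibrating slowly on this timescale. Nothing here suggests that, and it is unlikely to create a fivefold gap between related compounds added before the antibody.

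You could conclude that the 10 nM compound is about five times more potent at inhibiting 12G5 binding to CXCR4, most likely reflecting correspondingly higher affinity. Report the IC50s and their ratio, and label any Ki values, roughly 4 and 19 nM, as apparent. The assay does not measure inhibition of CXCL12 signalling, but on receptor binding the 10 nM analogue is the one to take forward.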